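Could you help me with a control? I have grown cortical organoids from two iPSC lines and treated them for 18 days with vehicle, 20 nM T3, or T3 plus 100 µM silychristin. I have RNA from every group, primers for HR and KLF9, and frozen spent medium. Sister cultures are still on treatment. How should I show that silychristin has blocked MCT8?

Most people would look for lower HR and KLF9. However, chronic silychristin plus T3 can raise both above T3 alone, as deiodinase inhibition does, so do not require a fall.

Measure T3 in medium 48–72 hours after a complete change, alongside organoid-free wells. Calculate depletion = 1 − (T3 with organoids / T3 without). Inhibition should reduce depletion without tissue loss. Then measure 3,3′-T2 and 3′-T1. An unchanged T2 / (T2 + T1) suggests blocked transport, while a high value suggests blocked deiodination. The evidence comes from one laboratory, so pilot both lines.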